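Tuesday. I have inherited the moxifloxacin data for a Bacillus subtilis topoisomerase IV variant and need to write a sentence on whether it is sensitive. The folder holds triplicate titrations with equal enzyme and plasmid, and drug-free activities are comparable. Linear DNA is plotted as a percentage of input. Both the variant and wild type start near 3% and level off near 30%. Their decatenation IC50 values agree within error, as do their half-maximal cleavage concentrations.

My inclination is to read the matching midpoints as sensitivity. When would that be wrong? It would fail if the variant's maximum drug-induced cleavage had collapsed. The half-maximal concentration, CC50, refers to each enzyme's own plateau, so a tiny response can have a normal or lower midpoint, and catalysis can still be inhibited as usual. I would worry if I had only a table of concentrations or curves each rescaled to 100%.

These plots are in percentage of input DNA, and both rise from about 3% to about 30%. That is roughly 27 percentage points of induced cleavage for each enzyme, from matched reactions. The heights are the same, so the midpoints can be compared at face value, and the curves are tall enough to define them.

I will give the IC50 and CC50 ratios with their replicate uncertainty and write, "The variant is biochemically sensitive to moxifloxacin, with potency and maximal cleavage comparable to wild type." The data in the folder are enough for that sentence, and nothing needs rerunning.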